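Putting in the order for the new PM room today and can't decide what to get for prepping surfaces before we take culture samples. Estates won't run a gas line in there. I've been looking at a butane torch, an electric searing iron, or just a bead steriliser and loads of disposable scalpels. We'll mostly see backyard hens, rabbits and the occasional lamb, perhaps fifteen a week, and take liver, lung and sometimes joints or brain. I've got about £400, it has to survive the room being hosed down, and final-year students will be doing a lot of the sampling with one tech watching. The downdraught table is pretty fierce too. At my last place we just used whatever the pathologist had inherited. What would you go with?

I'd buy the electric searing iron. It works in a fierce downdraught and spares one tech from supervising students with a naked flame. Don't expect any of the three to survive hosing, so choose something you can unplug and put away.

With your £400, I'd order:

1. An iron of roughly 80 to 100 W with a flat tip about 1 cm wide. A heavy soldering iron does the job cheaply enough to buy a spare.
2. A weighted stand, brass wool for cleaning the tip and a lidded box to store it in once cool.
3. Disposable scalpels, fine swabs, needles and syringes, and extra forceps to autoclave.

Ask Estates for a splashproof, RCD-protected socket placed so that the lead stays off the floor.

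Allow about ten minutes to heat up. Blot the liver or lung, sear for two or three seconds, then cut through the patch with a sterile blade and sample beneath. Small joints and hen brains cook easily, so skin, wipe with alcohol, let it dry and open them with sterile instruments, keeping the alcohol away from the iron.

If you can't get a safe socket, have the tech heat a spatula with a butane torch away from the table. I'd skip the bead steriliser, because it treats only instrument tips and leaves the organ surface contaminated.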